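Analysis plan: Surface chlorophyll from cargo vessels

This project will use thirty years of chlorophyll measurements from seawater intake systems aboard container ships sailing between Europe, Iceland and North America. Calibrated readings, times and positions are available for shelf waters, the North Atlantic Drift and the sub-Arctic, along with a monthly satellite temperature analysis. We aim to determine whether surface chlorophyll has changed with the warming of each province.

These readings accumulate wherever trade and weather send the ships, so the sampled positions can migrate over time. Migration adds a temperature trend roughly equal to the spatial gradient times the rate of movement. A hypothetical shift of six degrees of longitude toward colder water, at 0.1°C per degree over thirty years, adds −0.02°C per year. That rivals the entire warming signal and survives adjustment for latitude and month.

Data preparation. For each province, we will draw a voyage dataset of visited cell-months and a complete dataset of every cell-month from the satellite analysis. Voyage data will be binned and weighted exactly as chlorophyll is. Provinces with extensive ice or untraveled water will be narrowed, along with our conclusions.

Primary check. Both datasets will receive the model temperature = month effect + a × centered latitude + b × year + error. We will compare the year slopes and their intervals before interpreting chlorophyll. Agreement is more likely on the shelf, whereas offshore even the signs may differ. Monthly means will be examined separately, since a constant offset need not spoil a trend and matching seasons do not validate one.

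Diagnosis. Where slopes diverge, we will separate voyage temperatures into a fixed climatology for each cell and calendar month, plus an anomaly, and model each. The climatology slope reflects sampling alone, and the anomaly slope estimates local warming. We will also graph longitude by year, even if chlorophyll shows no longitudinal pattern, and rerun the model on cells visited throughout. These diagnostics are exploratory, because evidence for the mismatch is narrow and its cause has not been isolated.

Reporting. Wherever the discrepancy remains, chlorophyll trends will be labeled as applying to the waters traversed. Linking them to provincial warming will require additional evidence, because the ships may also have encountered different phytoplankton communities.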